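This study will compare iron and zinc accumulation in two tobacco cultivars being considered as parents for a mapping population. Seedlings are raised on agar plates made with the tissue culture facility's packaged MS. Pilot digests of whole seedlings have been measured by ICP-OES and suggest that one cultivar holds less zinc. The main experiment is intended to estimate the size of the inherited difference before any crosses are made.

A quick comparison could label a cultivar as inherently low in zinc when it is low only in the presence of citrate. Packaged MS can carry this nonstandard chelator at around 50 µM, enough to decrease seedling iron and affect zinc unequally across genotypes. Using one lot would leave that problem intact, and elemental analysis of the agar would miss it. The evidence is slight and comes from Arabidopsis, so we will test its relevance to tobacco.

**Baseline.** We will compound the medium from single salts at these final mg/L amounts. Major salts will be KNO₃ 1900, NH₄NO₃ 1650, MgSO₄·7H₂O 370, KH₂PO₄ 170 and CaCl₂·2H₂O 440, the last dissolved alone. Thousandfold stocks will provide MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, H₃BO₃ 6.2, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025. A light-protected hundredfold stock will provide FeSO₄·7H₂O 27.8 and Na₂EDTA·2H₂O 37.3. Supplements will be checked for citrate.

**Treatments.** Each batch will be divided into portions containing 0, 50 and 100 µM citrate. The facility's product will form a fourth arm, and its full formulation will be requested. All will be titrated to pH 5.7 with KOH and autoclaved with agar.

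**Sampling.** Each cultivar will contribute at least three independent pools per arm, with approximately 200 ten-day-old seedlings in each. A second harvest, also matched for age, will look for differences that develop later.

**Analysis.** For each metal and harvest, log concentration will be modelled on batch, cultivar, citrate and the cultivar-by-citrate interaction across the three defined media. Cultivar ratios and confidence intervals will be given for all four arms. Should the packaged medium disagree with the baseline, we will check whether matching its citrate content reproduces the discrepancy.

**Interpretation.** Similar ratios will indicate that citrate has little bearing on the choice of parents. A shifting ratio will be described as a conditional trait. Every estimate will carry its medium source and citrate level, and none will be extrapolated to soil.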